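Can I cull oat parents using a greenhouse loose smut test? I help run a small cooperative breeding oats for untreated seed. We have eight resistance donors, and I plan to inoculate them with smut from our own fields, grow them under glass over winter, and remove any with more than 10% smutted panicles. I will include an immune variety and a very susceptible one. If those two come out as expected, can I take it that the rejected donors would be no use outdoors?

Those two varieties show that the inoculation worked and that very strong resistance holds. They cannot vouch for each donor's genes. In common bunt of wheat, such controls behave normally while several genes fail the greenhouse cutoff and pass in the field against the same spore mixture. Whether that carries over to your oats is something to check before culling.

Prepare one batch of inoculum and treat enough seed of all eight donors and the susceptible variety for two plantings of similar size. Grow one under glass as planned, and sow the other in randomized, replicated field plots at your normal sowing time. Make sure the susceptible variety is well smutted in both. Then write pass or fail at 10% beside each donor for each setting. Look at the individual pairs, since a strong correlation can coexist with several wrong rejections.

Where the calls agree, carry on testing that resistance indoors, and drop donors that fail in both places. I'd lean toward trusting the plots for any that fail only under glass: keep them, cross them with other effective sources, and test them outside again next year.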